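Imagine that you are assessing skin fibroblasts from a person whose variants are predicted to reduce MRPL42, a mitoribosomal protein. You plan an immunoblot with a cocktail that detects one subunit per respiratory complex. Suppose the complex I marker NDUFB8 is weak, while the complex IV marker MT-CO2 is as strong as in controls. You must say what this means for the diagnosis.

1. Is the defect confined to complex I?

You cannot conclude that. Partial MRPL42 loss leaves fibroblast MT-CO2 looking normal even though complex IV is deficient.

2. What should you measure next?

Blot nuclear-encoded COX4, which does fall in such cells, and test complex IV enzyme activity, because COX4 is also just one subunit. Low values reveal a combined deficiency.

3. Does the original blot weaken the case for MRPL42?

No, it is the picture that MRPL42 deficiency gives. Keep the gene on your shortlist and order both tests.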